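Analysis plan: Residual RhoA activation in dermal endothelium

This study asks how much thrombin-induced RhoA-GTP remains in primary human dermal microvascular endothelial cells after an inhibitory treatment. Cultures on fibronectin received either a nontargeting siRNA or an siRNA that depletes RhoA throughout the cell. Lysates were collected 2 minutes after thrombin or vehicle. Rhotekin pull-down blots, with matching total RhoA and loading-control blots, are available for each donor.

The pull-down will be the primary readout. Bulk assays can miss inhibition when a regulator acts on one pool of Rho, as DLC1 can at the endothelial basal membrane. Such cases require total internal reflection imaging of a sensor for active Rho. Here, RhoA is depleted throughout the cell, so a lysate captures the change of interest and no imaging is needed.

We will quantify unsaturated bands, subtract local background and divide each pulled-down RhoA signal by the loading control from its matching input. For each donor and siRNA, the induced response will be the thrombin value minus the vehicle value on the same blot. The fraction remaining will be the knockdown response divided by the nontargeting response.

Total RhoA will be reported separately to confirm depletion. The ratio of active to total RhoA will be secondary, because it divides out the loss that the treatment is meant to cause.

Donors will be the independent replicates. We will report the mean fraction remaining with its 95% confidence interval and interpret a decrease as reduced cellular RhoA-GTP production.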